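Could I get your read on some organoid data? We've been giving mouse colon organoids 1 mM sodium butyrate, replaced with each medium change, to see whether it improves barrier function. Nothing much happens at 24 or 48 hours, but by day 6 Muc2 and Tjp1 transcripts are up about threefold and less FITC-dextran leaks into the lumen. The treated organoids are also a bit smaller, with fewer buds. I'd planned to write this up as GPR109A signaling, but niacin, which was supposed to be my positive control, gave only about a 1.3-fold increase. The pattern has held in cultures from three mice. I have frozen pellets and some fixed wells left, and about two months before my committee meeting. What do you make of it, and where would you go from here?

My best bet is that butyrate is inhibiting HDACs and shifting the organoids toward differentiation. It restrains colonic stem cell proliferation at around 1 mM, which fits the smaller size and fewer buds, and a gradual change in cell composition would explain the delay. Butyrate oxidation with HIF stabilization is the runner-up. The weak niacin response argues against GPR109A as the main driver, although the receptor is apical and access could be limiting.

Here is how I'd spend the two months:

1. Start with the pellets. Run qPCR for Lgr5, Mki67, Cdkn1a, Krt20, Car4, Atoh1 and Hcar2 (GPR109A). Falling stem markers with rising differentiation markers would support a composition shift. If material allows, blot for acetylated versus total H3.
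2. Stain the fixed wells for Ki67, MUC2 and ZO-1. Counting goblet cells per total nuclei will help separate more goblet cells from more Muc2 per cell.
3. Run one six-day comparison across your three lines with vehicle, butyrate, trichostatin A (titrate about 10 to 100 nM for toxicity), the GPR109A agonist MK-1903 (about 1 µM), and Wnt withdrawal for the last two or three days. Check histone acetylation at 6 to 24 hours. If trichostatin A mimics butyrate and the agonist doesn't, HDAC inhibition is well supported. If Wnt withdrawal does too, differentiation may be enough to explain it.
4. Test receptor dependence with butyrate plus pertussis toxin (100 ng/mL), including a toxin-only control. A persisting effect argues against Gi signaling, provided you confirm that the toxin worked. Only pursue a knockout if the effect disappears.

Compare dextran leakage in size-matched organoids, with EGTA as a leaky control, since geometry affects luminal signal. If trichostatin A fails to mimic butyrate, look at oxidation and HIF next, ideally in Transwell monolayers, which also give you TEER and apical access. A slow effect can come from what cells make of a metabolite, so knock down Acads, confirm that butyrate oxidation falls, and compare butyrate with acetate, which supplies acetyl-CoA past the block. If only butyrate loses activity, its metabolism is implicated.

For the committee, I'd present this as reproducible barrier improvement with the mechanism under test, and leave GPR109A out of the title.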